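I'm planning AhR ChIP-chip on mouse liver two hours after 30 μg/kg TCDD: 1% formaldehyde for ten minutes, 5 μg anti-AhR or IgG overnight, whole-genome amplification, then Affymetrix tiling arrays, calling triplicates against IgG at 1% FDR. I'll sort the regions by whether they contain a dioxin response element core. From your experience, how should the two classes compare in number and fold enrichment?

Formaldehyde captures AhR bound directly to DNA, but also AhR held through other proteins or brought close by looping, so a real peak needn't contain a response element. Then there's the core itself, GCGTG, which is only five bases long. Allowing for CpG depletion, it should occur roughly once every couple of kilobases, so with regions around a kilobase wide, perhaps a third or more would contain one by chance. Direct binding will lift that fraction, but both of your classes will be mixtures.

Reasoning from that, I'd expect comparable numbers, very roughly half with a core and half without, and probably thousands of each at this dose and time. Fold enrichments should overlap heavily, mostly at a few-fold, with the core-containing class shifted modestly upward and overrepresented among the strongest peaks, such as the clustered elements at Cyp1a1.

To see how much of the split reflects sequence recognition, I'd compare it with random regions matched for length and CpG content.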